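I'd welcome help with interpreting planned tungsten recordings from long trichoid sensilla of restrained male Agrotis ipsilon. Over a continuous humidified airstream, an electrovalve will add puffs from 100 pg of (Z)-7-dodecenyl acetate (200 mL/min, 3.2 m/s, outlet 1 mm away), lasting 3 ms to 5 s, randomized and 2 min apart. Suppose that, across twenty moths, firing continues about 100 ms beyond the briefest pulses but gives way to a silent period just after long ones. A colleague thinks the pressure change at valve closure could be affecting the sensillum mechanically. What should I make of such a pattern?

I picture what the neuron experiences. After two minutes in humid air, it should have largely recovered from the previous small dose. A 3 ms puff ends before its response develops, so pheromone already captured and the transduction cascade keep it firing. Over seconds, it instead builds up adaptation, and when excitation falls, that lingering suppression can silence it.

Could valve closure do this? The jet is close and could move the hair, but its dynamic pressure is only about 6 Pa, and these sensilla house olfactory neurons with no dedicated mechanoreceptor. Closure is also much the same after short and long pulses, yet it would have to prolong firing in one case and stop it in the other. Movement might disturb the tungsten contact after a sustained puff, but I would expect baseline jumps or altered spike shapes, and little consistency across twenty moths. Solvent puffs at matching durations would check this cheaply.

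I would read the pattern as a real, duration-dependent olfactory response, with a mechanical cause unlikely. Brief pulses produce firing that outlasts them, so their duration is poorly represented, while long pulses end in a silence that marks offset, probably through adaptation. The intermediate durations will show where that transition occurs.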